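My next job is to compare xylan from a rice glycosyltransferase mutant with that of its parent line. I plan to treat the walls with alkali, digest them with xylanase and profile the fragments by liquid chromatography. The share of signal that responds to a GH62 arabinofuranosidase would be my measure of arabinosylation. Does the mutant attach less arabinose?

A smaller response could mean less arabinose, but it could also mean differently placed arabinose. One GH62, at any rate, leaves single arabinoses on grass xylan fragments when they occupy consecutive xyloses. It does the same in a fragment where methylglucuronic acid sits next door on the reducing side. If my mutant bunches its side chains, I could wrongly report a loss.

I therefore want GH51 as well, since at least one of those removes the stubborn residues. Each genotype gets a GH62 tube, a GH51 tube and a tube without enzyme, at 2 μM enzyme, 21 °C and 24 h.

I can't borrow another lab's specificity, because labs get different answers. I'll digest mixed standards with one arabinose or two adjacent ones and monitor both starting peaks. Unless GH62 leaves only the pair and GH51 takes both, I won't argue about spacing from digestion. Peaks that differ between genotypes will also get tandem mass spectrometry.

I'll call the mutant low in arabinosylation only if the deficit persists with a GH51 that handles both standards.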